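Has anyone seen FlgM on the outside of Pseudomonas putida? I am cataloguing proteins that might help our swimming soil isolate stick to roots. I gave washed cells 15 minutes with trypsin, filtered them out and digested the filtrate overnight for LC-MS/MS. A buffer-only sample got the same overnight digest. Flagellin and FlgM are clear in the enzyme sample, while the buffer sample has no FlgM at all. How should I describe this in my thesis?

List FlgM as a secreted protein showing protease-dependent recovery, and leave it off your adhesion shortlist. You might expect secretion to contribute equally to both tubes, but briefly incubated, washed cells can yield almost no detectable exported protein without trypsin. The enzyme may increase export, free cell-associated protein or produce peptides that survive filtration better, and none of these requires a surface anchor. Sort your other hits into anchored, secreted and cytoplasmic classes before comparing tubes. Evidence outside Salmonella is thin, so immunoblot pellets and supernatants if you need to follow release in your isolate.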